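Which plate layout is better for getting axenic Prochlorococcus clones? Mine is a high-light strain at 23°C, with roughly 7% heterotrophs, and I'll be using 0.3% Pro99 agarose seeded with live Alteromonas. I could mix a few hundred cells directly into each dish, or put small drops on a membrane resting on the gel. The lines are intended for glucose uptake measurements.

**Best answer:** You are deliberately adding an organism that must be absent from the product. Whenever a supporting population occupies the same compartment as the target, harvesting one risks harvesting both. Careful aim is of limited use, particularly as bacteria probably swim through gels this soft.

A plug from your mixed dish would contain Alteromonas, and perhaps the original contaminants too. Their glucose uptake would then inflate the rate you assign to Prochlorococcus. Omitting helpers risks getting no clones, since single cells often need their chemical support.

Use the membrane, which lets that support diffuse through. Choose 0.2 µm polyethersulfone and put it down just before spotting, because earlier placement slows drying. Apply twelve 10 µL drops per filter, using 500, 250 and 125 cells/mL. Give them 30–60 minutes in a laminar flow hood, until completely dry. The filter holds back the helpers, but your own contaminants land on top, where they can spread and multiply in a wet spot.

Seal, incubate upright without heat from below, and wait four to six weeks. Averages near 5, 2.5 and 1.25 colonies support single-cell origin. Pick from the last set, and screen with marine broth and SYBR Green. A high-light strain may not grow from dilute spots at all, so include separate undiluted spots and try another helper if only those grow.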